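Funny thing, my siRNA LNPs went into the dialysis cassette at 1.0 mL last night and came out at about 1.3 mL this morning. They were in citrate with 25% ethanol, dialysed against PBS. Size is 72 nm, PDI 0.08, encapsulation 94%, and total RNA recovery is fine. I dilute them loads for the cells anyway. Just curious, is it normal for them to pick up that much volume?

Yes, that's normal. Going from 1.0 to 1.3 mL is unremarkable for a sample that started in 25% ethanol. That is roughly 4 M, so early in the dialysis it draws water in through the membrane faster than the ethanol can leave. Once the ethanol has gone, there's little to push the extra water back out, so the cassette stays a bit plump.

At 72 nm, with a PDI of 0.08, 94% encapsulation and good recovery, your particles are in good shape and there's nothing to fix. The RNA is just about 23% more dilute than it would have been, so work out your cell doses from the encapsulated RNA concentration measured after dialysis. If you're calculating from the input instead, use the recovered volume and allow for recovery and encapsulation.

Expect a similar gain next time, and leave some room for it if you're ever filling a cassette near its maximum. Should you need a stronger stock one day, a gentle spin in a 100 kDa centrifugal filter will bring the volume back down, but it costs a little material and isn't worth it when you're diluting for cells anyway.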